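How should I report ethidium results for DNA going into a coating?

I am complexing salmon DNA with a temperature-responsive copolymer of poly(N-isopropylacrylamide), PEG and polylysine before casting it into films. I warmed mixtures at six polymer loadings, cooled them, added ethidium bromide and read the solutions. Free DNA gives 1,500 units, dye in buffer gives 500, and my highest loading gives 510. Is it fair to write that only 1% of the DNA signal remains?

Unbound ethidium has a fluorescence of its own, and a polymer can dim it even when no DNA is present. Your type of copolymer can remove roughly a quarter of that signal, so 500 may be too much to subtract.

Suppose the background at your highest loading were really 375. The remaining signal would be 100 × (510 − 375)/(1,500 − 500), or 13.5%. That is only an illustration, because the one-quarter estimate rests on limited evidence and may not hold in your buffer.

To get your own value, make all six loadings again, both with and without DNA. Give both sets the same dye, buffer, warming and cooling, and read them together with your two references. Subtract from each sample the DNA-free reading at that loading. Divide by free DNA minus dye alone, since neither reference contains polymer, and multiply by 100.

Check that the curve levels off, and call the result relative dye accessibility. The correction is approximate, as bound and free polymer may quench differently.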